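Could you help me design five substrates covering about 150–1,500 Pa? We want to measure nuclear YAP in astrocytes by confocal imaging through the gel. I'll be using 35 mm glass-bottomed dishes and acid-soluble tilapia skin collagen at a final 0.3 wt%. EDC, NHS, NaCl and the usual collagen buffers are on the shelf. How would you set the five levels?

You are building a graded series from ingredients that each come with customary recipes. Those customs were developed for other ends, such as efficient coupling, and conditions that give a good single product needn't give an adjustable one.

Two customs could catch you here. Neutralizing the collagen promotes fibrils, which would cloud your images. And the familiar NHS:EDC ratios of 0.5–1 cost this material its linear response to EDC. Why they do is unknown, but your levels could fall at irregular intervals, making a gradual YAP response look like a switch.

Keep NHS at one tenth of the EDC concentration, and leave the collagen in pH 3 HCl with no neutralizing buffer. Start with 22, 37, 53, 77 and 100 mM EDC. The ends give about 145 and 1,490 Pa, and interpolation puts the others near 490, 825 and 1,160. There is little to gain outside that span, since 10 mM won't form a stable gel and higher doses soon plateau.

Combine the ice-cold solutions with equal NaCl in every tube, shake about 20 times, and spin for a minute at 1,000 rpm and 4 °C. Pour 2 mL per dish only if your objective can focus through 1.5 mm or more of gel (most high-NA lenses can't, so otherwise cast a thinner layer and verify its stiffness), leave overnight at 25 °C, and wash six times in PBS for 40 minutes each. Before committing cells, measure 22, 50 and 100 mM gels from your lot and adjust the doses accordingly.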